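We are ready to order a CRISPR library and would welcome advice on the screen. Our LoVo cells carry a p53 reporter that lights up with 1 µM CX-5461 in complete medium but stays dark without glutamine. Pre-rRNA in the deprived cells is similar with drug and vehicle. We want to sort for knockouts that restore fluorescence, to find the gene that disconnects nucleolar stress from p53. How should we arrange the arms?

Find a dose that depletes pre-rRNA without glutamine before ordering the library. Your unchanged pre-rRNA suggests that 1 µM never started the stress response, so the disconnection you want to screen may not exist. Deprived cells still synthesise uL5 and uL18, and around 10 µM can reinstate both the RNA drop and the p53 rise. The evidence is narrow, so test your own clone.

After 16 hours with or without 4 mM glutamine, give vehicle or 1, 3, 6 or 10 µM for 8 hours. Read p53 protein and 5′ external transcribed spacer RT-qPCR against each medium's vehicle, with an MDM2 inhibitor control and nascent RNA labelling.

If both responses return, redesign the screen around drug sensitivity, with vehicle, 1 µM and the lowest effective dose as arms. First use γH2AX, uL5/uL18 knockdown and separately titrated BMH-21 to assess whether topoisomerase II damage explains the fluorescence.

If neither returns, you still lack an effective treatment. If pre-rRNA falls while p53 stays low, your original screen is justified at that dose.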